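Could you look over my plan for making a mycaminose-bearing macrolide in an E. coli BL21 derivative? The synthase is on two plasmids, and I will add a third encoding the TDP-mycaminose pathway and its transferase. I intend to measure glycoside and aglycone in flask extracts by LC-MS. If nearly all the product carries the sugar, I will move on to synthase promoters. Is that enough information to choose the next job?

You also need a culture with an empty third vector, grown with the same antibiotics. Percent glycosylation cannot tell you whether total production has collapsed.

For narbomycin in flask cultures of E. coli K207-3, the desosamine genes can reduce molar output around thirtyfold while no aglycone shows. Deleting host pathways that draw on the same TDP-sugar precursor then improves titre more than ten times. Your sugar and strain may behave differently, so let the comparison direct you.

Measure both compounds against their own standards, check extraction recovery and culture density, and add the moles for each strain. If neither produces much, mend the synthase and repeat. If the totals are healthy and alike, work on your promoters when conversion is complete, or on sugar supply and transfer when aglycone remains.

A much smaller total with the sugar plasmid shows lost output, though it does not identify the reason. In that event, postpone the promoters and inactivate whichever of rmlC, wecD, wecE, vioA and vioB your host carries. Grow the mutant alongside its parent, and keep it if it gives more glycoside per litre.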